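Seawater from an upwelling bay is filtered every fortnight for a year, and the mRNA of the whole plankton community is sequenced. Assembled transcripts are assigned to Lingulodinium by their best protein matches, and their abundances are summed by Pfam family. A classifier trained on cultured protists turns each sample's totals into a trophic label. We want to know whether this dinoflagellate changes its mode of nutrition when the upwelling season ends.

A family's observed expression is the sum of a × m over its transcripts, where a is abundance and m is 1 if the database assigns that transcript to the species, otherwise 0. Thus reference gaps mimic silence, and can change the label. Resampling perturbs only a, and shifting cutoffs cannot supply missing references. To test m, repeat the binning with a second database, holding everything else fixed. Since both may share gaps, also compare each bin's photosynthetic and catabolic pathway totals. Predict a switch only when both binnings and the pathways support it.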